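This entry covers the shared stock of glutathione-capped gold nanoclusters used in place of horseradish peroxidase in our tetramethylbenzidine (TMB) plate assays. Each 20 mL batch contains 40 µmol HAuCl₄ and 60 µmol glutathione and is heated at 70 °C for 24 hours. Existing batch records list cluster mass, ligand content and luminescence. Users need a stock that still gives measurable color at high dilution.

1. Include 280 µL of 1 M NaOH and verify about pH 10 before heating. Left near pH 2, the mixture yields clusters roughly 30 times slower.
2. Assay with TMB and 1 M peroxide near pH 3, because even clusters grown in base need an acidic readout.
3. Approve batches by their blank-corrected initial slope at 652 nm. Mass, ligand content and glow cannot establish activity.
4. Run an unadjusted preparation alongside at equal gold concentration, because the expected gain rests on limited evidence. If it is small, recheck the growth pH.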